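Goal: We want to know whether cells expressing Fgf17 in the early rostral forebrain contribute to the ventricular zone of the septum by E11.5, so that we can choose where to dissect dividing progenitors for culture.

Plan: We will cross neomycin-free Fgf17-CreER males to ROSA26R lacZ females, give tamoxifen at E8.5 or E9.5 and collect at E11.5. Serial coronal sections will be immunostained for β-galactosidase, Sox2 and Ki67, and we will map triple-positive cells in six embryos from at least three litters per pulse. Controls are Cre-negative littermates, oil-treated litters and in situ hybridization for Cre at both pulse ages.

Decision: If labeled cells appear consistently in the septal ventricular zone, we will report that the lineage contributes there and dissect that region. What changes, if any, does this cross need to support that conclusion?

Our conclusion depends on the reporter being visible in cells that are still dividing. A reporter driven from a neuronal locus could leave the ventricular zone blank even if the lineage were there, but ROSA26R is broadly expressed in the embryo, including the neuroepithelium. Recombination is inherited, so division will not dilute the label away, and two to three days should be ample for β-galactosidase to accumulate.

The driver also looks suitable. A retained neomycin cassette could weaken or distort Cre expression, but ours has been removed, and the in situ hybridization will show where Cre is expressed at each pulse. If the insertion disrupts Fgf17, our embryos still receive a normal copy from their mothers, so we expect little effect on septal patterning. Oil-treated litters will reveal recombination without tamoxifen, while Cre-negative littermates will reveal background staining.

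Tamoxifen acts over roughly a day or somewhat longer, so the two pulses may label overlapping populations. That would matter if we were assigning fates to precise ages, but we only claim that early expressing cells contribute to the region. Likewise, incomplete recombination will make us underestimate the contribution, particularly at E8.5 when expression is just getting under way. It could make a negative result hard to interpret, but cannot create the consistent positive result on which our decision rests.

Mistaking neighboring neurons for progenitors is also unlikely. We are scoring Sox2 and Ki67 together with position in serial sections, and the ventricular zone at this age consists mostly of cycling cells. Six embryos from at least three litters per pulse should show whether the location is reproducible despite differences in staging. The dissected tissue will include unlabeled cells, but choosing where to cut does not require the whole region to come from this lineage.

We are confident that the cross can support the stated conclusion, and it needs no changes. We should go ahead as planned and dissect the septal ventricular zone if triple-positive cells consistently appear there.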